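Seven days into a culture with the growth factor GM-CSF, a well of mouse granulocyte-monocyte progenitors holds few dendritic cells, while a neighbouring well of a different progenitor is at its peak. The laggards reach their own peak in week three, probably after working through extra developmental stages. A shared harvest day looks fair, but it converts a difference in speed into an apparent difference in ability.

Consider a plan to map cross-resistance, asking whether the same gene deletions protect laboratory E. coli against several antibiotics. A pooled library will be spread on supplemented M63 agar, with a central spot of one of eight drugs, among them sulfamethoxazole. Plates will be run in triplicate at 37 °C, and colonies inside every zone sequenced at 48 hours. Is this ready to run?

Here, too, unlike cases face one finishing line. Each drug is a separate well, and colonies are the harvest. If survivors of one drug grow more slowly, its column in the map will come out blank, suggesting that it shares no resistance routes with the rest. Triplicates would simply reproduce the blank.

The marrow cannot tell us which drug will lag, but for this assay the answer is known. Sulfonamide-resistant mutants can stay partly inhibited and take about a week to appear, whereas other classes generally give their colonies within 48 hours.

The schedule therefore needs amending. Photograph everything on day two, but hold the sulfamethoxazole plates until day seven, a working endpoint whose minimum is unknown. Keep parent-only plates for just as long to gauge background colonies, and leave that drug's column undecided until the late colonies have been sequenced.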